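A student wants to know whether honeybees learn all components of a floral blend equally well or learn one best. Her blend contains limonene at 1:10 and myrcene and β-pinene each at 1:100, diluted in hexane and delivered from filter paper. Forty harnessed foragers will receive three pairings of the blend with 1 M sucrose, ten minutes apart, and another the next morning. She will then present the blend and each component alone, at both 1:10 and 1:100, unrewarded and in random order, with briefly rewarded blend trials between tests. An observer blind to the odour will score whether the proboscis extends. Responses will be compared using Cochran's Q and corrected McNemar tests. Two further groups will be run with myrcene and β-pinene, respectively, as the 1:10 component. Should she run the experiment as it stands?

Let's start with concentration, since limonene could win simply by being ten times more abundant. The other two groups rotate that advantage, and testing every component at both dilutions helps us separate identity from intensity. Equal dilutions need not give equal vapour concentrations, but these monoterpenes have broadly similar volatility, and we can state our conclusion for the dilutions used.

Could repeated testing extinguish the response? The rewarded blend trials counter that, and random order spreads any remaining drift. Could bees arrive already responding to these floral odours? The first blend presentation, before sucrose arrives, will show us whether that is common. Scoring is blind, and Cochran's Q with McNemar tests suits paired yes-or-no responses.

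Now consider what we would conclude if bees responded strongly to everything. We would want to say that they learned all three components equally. Could unequal memories produce the same score sheet? They could if even the weakest were enough to extend the proboscis, because a stronger memory cannot earn more than a yes. More bees would not separate responses that were all at their maximum, and neither would rotating the major component. We need a test hard enough for a weak memory to fail, and a fainter odour is a natural way to provide one.

Logic takes us that far, but cannot say whether 1:100 is already faint enough. The answer is an empirical one, resting on limited experimental evidence with these odours in hexane on paper. Bees respond to all three about as readily as to the blend at either planned dilution, and the dominant component's advantage emerges only at about 1:1000.

So she should extend the series before running it, testing every component at 1:1000, 1:100 and 1:10 in all three groups. A small pilot should show that each odour can be learned and told from the others at 1:1000, which guards against poor detection and generalization. It should also confirm that responses after blend training leave the ceiling with her apparatus, and she should dilute further if they do not. We can then compare the components at that common low dilution.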